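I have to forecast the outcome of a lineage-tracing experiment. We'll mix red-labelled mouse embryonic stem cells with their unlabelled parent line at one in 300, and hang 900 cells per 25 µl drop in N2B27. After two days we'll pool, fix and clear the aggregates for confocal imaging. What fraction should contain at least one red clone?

The easy calculation gives three red founders on average, so Poisson sampling puts the fraction near 95%. But that calculation is about the volume dispensed, and we will be scoring the structures that grow in it. Whenever I swap one unit for the other, I'm assuming something about assembly that may be true only in another medium or vessel.

If a drop made three equal aggregates, each would average one red founder, and only about 63% would be labelled. Smaller ones would be blank more often still. Having promised 95%, I might conclude that red cells were dying or silencing their label.

And I should expect the cells to divide up. In N2B27, drops of 800–1,000 typically produce multiple aggregates of different sizes, for reasons not yet identified. The one-aggregate rule from drops with serum and LIF, or from N2B27 in round-bottomed wells, doesn't carry over. My forecast is therefore below 95%, by an amount that I need to measure.

I'll photograph about ten intact pilot drops near 48 hours to get the mean count, k. Average founders per aggregate will be at most 900/k, and red founders at most 3/k. I'll then predict and report labelling by size class, including the smallest. If we need equal founder numbers, I'll use non-adherent, round-bottomed wells and confirm one aggregate in each at 48 hours.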